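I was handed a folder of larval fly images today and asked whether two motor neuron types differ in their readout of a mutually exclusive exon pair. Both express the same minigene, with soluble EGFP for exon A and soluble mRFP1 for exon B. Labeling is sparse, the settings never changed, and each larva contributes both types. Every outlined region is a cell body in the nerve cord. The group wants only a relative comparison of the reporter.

Could the sampling site mislead me? It could if one type had been measured at its terminals, where these reporters can favor the dominant exon more than in somata. I would then need matched compartments, and a color swap to see whether the shift followed the exon. But these regions are all somata, so I am already comparing like with like. I will subtract background, skip aggregates, average log2(red/green) per type in each larva, and run a paired two-sided test. I will report the result as a relative difference in somatic reporter ratio.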